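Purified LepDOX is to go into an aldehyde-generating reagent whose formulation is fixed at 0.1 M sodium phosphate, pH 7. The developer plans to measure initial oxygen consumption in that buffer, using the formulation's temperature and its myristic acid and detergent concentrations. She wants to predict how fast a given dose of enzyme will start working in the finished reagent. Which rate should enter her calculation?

An observed rate can be written as v = E × k(buffer, pH), where E is enzyme concentration and the other conditions are fixed. The prediction is therefore

v(reagent) = v(assay) × [E(reagent)/E(assay)] × [k(reagent)/k(assay)].

The last ratio can be far from one. Purified LepDOX and CalDOX work much more slowly in 0.1 M phosphate than in acetate or Tris at the same pH, and Davies universal buffer leaves only weak activity at pH 7 from a plateau spanning pH 6–9. That is why general assays use Tris–HCl at pH 7, and pH profiles use separate acetate, Tris and glycine buffers.

Here, however, the assay and the fixed formulation share their buffer and pH. The ratio of k values is one, and any loss in phosphate belongs to the quantity being predicted. Substituting a Tris rate would overestimate the reagent's performance.

She should measure the initial slope in phosphate as planned, subtract the enzyme-free blank and, within the range where rate is proportional to enzyme, multiply by the ratio of enzyme concentrations.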